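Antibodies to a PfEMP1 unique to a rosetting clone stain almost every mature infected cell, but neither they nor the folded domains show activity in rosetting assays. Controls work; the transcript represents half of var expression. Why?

My best bet is that this PfEMP1 is on the surface but is not the rosetting ligand. Being unique to the clone only makes it a marker, and half the var expression is unexplained. The possibilities, likeliest first, are these.

The same cells may carry another adhesin. One PfEMP1 per cell is the norm, but cultured parasites may occasionally display two, so selection enriches a passenger along with the ligand. Near-universal staining therefore does not exclude a second var. RIFIN or STEVOR could also be responsible, particularly if rosettes are stronger in group A blood or survive mild trypsin.

Your reagents may miss the binding site, since folded domains can lack the necessary neighbours, avidity or serum partners. Try the complete head structure, clustered on beads, in human serum. Add antibodies before rosettes form, or after mechanical disruption.

The staining could also be cross-reactive, which you can check on a non-rosetting relative.

I would first enrich rosetting and non-rosetting fractions, or reclone, then compare staining and sequence ring-stage RNA, adding a later sample for rif and stevor. Equal staining in both populations would show that your protein is insufficient. Keep every abundant transcript enriched with rosetting, even if non-rosetters express a little of it. Assemble reads de novo too, because a recombined var can escape reference mapping. Test each var candidate's NTS-DBLα in parallel for erythrocyte binding, and antibodies to it for rosette disruption. Check co-display by two-colour staining with cross-adsorbed antibodies.

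If nothing segregates, knock out your candidate. Persistent rosetting would show that it is dispensable, provided the parasites have not switched to another rosetting var.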